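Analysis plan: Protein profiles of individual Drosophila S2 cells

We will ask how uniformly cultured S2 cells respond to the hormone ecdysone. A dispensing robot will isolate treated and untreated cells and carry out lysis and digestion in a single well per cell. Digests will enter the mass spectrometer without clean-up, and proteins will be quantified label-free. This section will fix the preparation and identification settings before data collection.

The digestion mix will contain 250 µM dithiothreitol (DTT) and no alkylating agent. We depart from the usual omission of both because, in manual digests of single HeLa cells, it leaves cysteine peptides undetected. In that system DTT alone makes them identifiable and adds about a fifth to total precursors.

Each cell will receive about 0.75 µL of mix and incubate for two hours at 50 °C, with water dispensed throughout to prevent drying and reach about 4 µL. We will then add 1 µL of 1.5% formic acid and refrigerate the plate until direct injection. Searches will specify unmodified cysteine, as fixed carbamidomethylation would exclude the recovered peptides.

The benefit is not established for insect cells or robotic digestion, and findings differ between labs. A preliminary plate will therefore carry S2 cells of comparable size, digested with or without DTT and injected in randomized order. We will report cysteine-containing precursors, total precursors and proteins for each condition, without transferring identifications between runs.

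Reduction without alkylation is the prespecified preparation for both hormone-treated and control cells.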